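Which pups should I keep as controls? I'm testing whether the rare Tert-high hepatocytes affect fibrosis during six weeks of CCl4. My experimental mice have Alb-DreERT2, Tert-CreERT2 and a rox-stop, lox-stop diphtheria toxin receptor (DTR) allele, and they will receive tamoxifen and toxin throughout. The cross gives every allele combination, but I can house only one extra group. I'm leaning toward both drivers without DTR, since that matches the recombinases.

Keep the Alb-DreERT2 DTR pups that lack Tert-CreERT2, and dose them exactly like the experimental mice, including both tamoxifen and toxin.

To see why, consider each driver alone. Unwanted killing is roughly population size × fraction recombined × probability of lethal leak through the remaining stop. Without leak measurements, worry about the biggest population, which here is all hepatocytes. Repeatedly killing even a sliver of them could produce fibrosis that you would blame on losing Tert-high cells. Mice without DTR cannot reveal that. The price is that Tert knock-in and Cre effects go unmatched, which you should report.

This advice has a small observational basis extending only to four weeks, so validate your six-week course first. Give the control genotype tamoxifen without CCl4, split it into toxin and vehicle groups, and compare ALT, cell death and collagen. Use the shortest course that still depletes your target, and switch systems if background approaches your expected effect.

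In the main experiment, score by zone. CCl4 mainly injures pericentral tissue, so periportal or midlobular scarring in your controls deserves suspicion.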